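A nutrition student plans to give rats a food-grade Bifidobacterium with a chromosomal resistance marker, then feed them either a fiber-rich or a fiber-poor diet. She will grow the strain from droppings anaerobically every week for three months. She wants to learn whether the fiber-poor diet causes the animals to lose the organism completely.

**Would weeks of blank cultures answer her question?**

No, they would show only that detectable shedding had ended. In streptomycin-pretreated male mice, derivatives of one Klebsiella pneumoniae strain persist internally for two to three months beyond their last detection in feces. Whether Bifidobacterium behaves that way in rats has to be checked.

**What should she add?**

She should keep all rats to the same final day, collect fresh droppings, and then take proximal intestine, ileum, cecum and colon contents separately. Each sample is weighed, diluted and grown anaerobically on her usual selective agar. She should include uninoculated and actively shedding rats as controls and confirm colony identity.

**How should she interpret the plates?**

Growth from segments with blank droppings demonstrates carriage without detectable shedding, though it does not explain it. If everything is blank, the strain is undetected at those sites and limits, which neither proves loss nor validates earlier negatives. She should compare diets by each segment's load and fraction positive, state the detection limits, and present shedding duration as a separate result.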